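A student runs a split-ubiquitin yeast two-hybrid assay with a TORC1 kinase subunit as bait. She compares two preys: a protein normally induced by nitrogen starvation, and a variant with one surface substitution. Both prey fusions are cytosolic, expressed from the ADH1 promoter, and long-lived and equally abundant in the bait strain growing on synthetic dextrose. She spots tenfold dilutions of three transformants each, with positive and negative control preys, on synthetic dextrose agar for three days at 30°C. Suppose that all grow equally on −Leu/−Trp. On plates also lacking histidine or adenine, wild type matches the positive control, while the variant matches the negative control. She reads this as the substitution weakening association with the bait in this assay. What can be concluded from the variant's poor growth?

Growth without histidine or adenine requires the bait and prey to bring the ubiquitin halves together often enough to release the transcription factor. Poor growth could therefore reflect less association, less available prey or less healthy cells.

Prey supply comes first, because the protein is normally induced by nitrogen starvation. The ADH1 promoter bypasses that induction, and both fusions are cytosolic and equally abundant in the bait strain. Abundance might still drift over three days, since ADH1 expression falls as glucose runs out. However, that decline would affect both constructs, and long-lived proteins would buffer it. Moreover, a cell doubling every two to three hours needs roughly two days to form a colony of a million cells, so a spot resembling the negative control has failed early, while glucose is still plentiful.

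The plates might instead starve the cells of nitrogen and alter TORC1. Standard synthetic dextrose supplies about 75 mM ammonium and 110 mM glucose. Even a generous yield of 5 g of dry cells per litre would consume only about half that nitrogen, and dilute spots use far less. Omitting histidine or adenine does limit cells whose reporters are off, but this follows from weak activation, and both strains start under the same selection.

Toxicity is also conceivable for a protein that contacts a growth regulator. Equal growth on −Leu/−Trp excludes a general defect large enough to explain the result. A defect confined to one biosynthetic pathway would not explain failure on both selections, and agreement among three transformants makes a stray clone unlikely. Activation by the bait alone cannot account for wild-type growth, because the negative control carries the same bait.

The remaining limit is the range of the readout. Growth has a threshold and then saturates, so a drop from the positive to the negative control could represent either a severalfold weakening or a complete loss. It also cannot distinguish an altered contact from a local change in folding, or direct from bridged binding. Her claim depends on none of these distinctions.

Her reading therefore stands without further controls: the substitution weakens association with the bait in this assay, to a level indistinguishable from the negative control.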